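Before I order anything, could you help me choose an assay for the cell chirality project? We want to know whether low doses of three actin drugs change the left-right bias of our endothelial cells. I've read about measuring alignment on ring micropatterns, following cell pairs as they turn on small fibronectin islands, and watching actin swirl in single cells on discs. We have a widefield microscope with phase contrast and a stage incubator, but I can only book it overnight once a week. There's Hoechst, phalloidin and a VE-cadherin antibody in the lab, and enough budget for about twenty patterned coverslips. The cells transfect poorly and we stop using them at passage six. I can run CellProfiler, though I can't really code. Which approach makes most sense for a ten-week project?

I'd use the rings. They're established for endothelial cells, need no transfection and give a fixed endpoint, so your weekly overnight slot won't limit you.

Order rings of roughly 250 µm inner diameter with a 200 µm wide band, and coat with 25 to 50 µg/ml fibronectin. Ask for a layout that fits a multiwell gasket, since four wells per coverslip turns your twenty into eighty. Spend four coverslips on pilots, twelve on three independent experiments, and keep four spare. That gives sixteen wells per experiment, enough for three drugs at three doses with vehicle on every coverslip.

In the first two weeks, freeze a batch of early cells so every run uses the same passage, and find doses on ordinary glass that leave spreading and VE-cadherin junctions intact. Pilot in weeks three and four, and confirm a clear control bias before running the drugs in weeks five to eight.

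Rinse off unattached cells about 30 minutes after seeding, add drug once they've spread, and fix after about 24 hours, with the rings just confluent. Keep DMSO equal throughout, at 0.1% or less. Aim for at least 30 intact rings per condition per run, with similar cell counts because density affects the bias. Always image from the same side, as flipping a coverslip reverses the apparent handedness.

In CellProfiler, find nuclei with Hoechst and outlines with VE-cadherin, then export positions and orientations. A spreadsheet can give each cell's angle to the ring tangent, though you should check the sign by eye on a few rings. Report mean angle and the clockwise, counterclockwise and unbiased fractions per experiment, which separates reversal from loss of bias.

Rotating pairs are the fallback if the drugs break up monolayers, but they need live imaging and many pairs. Single cells on discs are better for asking whether the effect is intrinsic to the cytoskeleton, using fixed phalloidin staining because live actin dyes could confound your drugs.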